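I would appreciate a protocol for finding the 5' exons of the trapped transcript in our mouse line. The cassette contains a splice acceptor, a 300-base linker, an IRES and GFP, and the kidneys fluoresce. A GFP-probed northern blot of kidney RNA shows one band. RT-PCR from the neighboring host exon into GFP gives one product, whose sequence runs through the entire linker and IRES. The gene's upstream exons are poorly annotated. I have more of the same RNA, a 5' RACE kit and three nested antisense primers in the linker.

Priming just after the acceptor is the customary approach, and its weakness is that it assumes this region survives splicing. When a cryptic acceptor near the reporter removes the linker and IRES, tissue can still fluoresce while linker primers miss the main transcript. In an uncharacterized line, that is a reason to prime inside GFP.

You have already sequenced from the host exon into GFP, however, and the linker and IRES are both present. The single northern band also supports one predominant transcript. Your primer sites are in the mature message, so use the primers you have. They also spare reverse transcriptase a passage through the structured IRES.

1. Check that the stored kidney RNA is still intact, and treat it with DNase. Include RNA from a wild-type mouse and a reaction without reverse transcriptase as negative controls.
2. Make cDNA with the linker primer farthest from the acceptor. Add the 5' anchor at the stage specified by your kit.
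3. Run the outer PCR with the middle linker primer and the kit's outer anchor primer.
4. Dilute that product and run the inner PCR with the primer nearest the acceptor and the inner anchor primer.
5. Clone each distinct product that is absent from the controls, and sequence several clones of each. Different lengths may reflect different start sites or incomplete reverse transcription.
6. Trim the anchor and linker bases, and map the remainder with a splice-aware aligner. Each sequence should end with the host exon you already know, joined to the cassette at its donor. Allow for untranslated exons tens of kilobases upstream.
7. Confirm new exons by ordinary RT-PCR. If you have not already done so, verify the insertion's position and orientation by genomic flanking PCR.

The assembled transcript, allowing for its poly(A) tail, should roughly match the size of your northern band.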